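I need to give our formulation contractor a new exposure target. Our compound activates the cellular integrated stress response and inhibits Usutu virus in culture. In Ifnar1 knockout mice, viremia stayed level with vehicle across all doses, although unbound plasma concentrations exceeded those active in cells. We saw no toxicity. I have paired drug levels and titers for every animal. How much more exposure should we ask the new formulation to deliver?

A target drawn from these data could have you paying for exposure you never needed. Your mice cannot respond to type I interferon, and a stress-response activator may depend on that signaling despite its nominal mechanism. If yours does, the curve could stay flat at any dose.

Postpone the contract until you have compared primary macrophages from the knockout and from wild-type mice of the same background. Run one nontoxic concentration series, with vehicle, under identical infection conditions. Read both viral RNA and infectious virus, checking that wild-type cultures support measurable growth. Express inhibition as log10(vehicle titer / treated titer) separately for each genotype, and test whether genotype changes the treatment effect.

If activity disappears in knockout cells, leave these mouse data out of the exposure calculation. Treat efficacy in animals as unresolved, and obtain a provisional concentration target from interferon-competent primary cells. If activity persists in both, the animal failure carries more weight, and reformulation is hard to justify unless tissue exposure was poor. If neither responds, investigate cell-type specificity first.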